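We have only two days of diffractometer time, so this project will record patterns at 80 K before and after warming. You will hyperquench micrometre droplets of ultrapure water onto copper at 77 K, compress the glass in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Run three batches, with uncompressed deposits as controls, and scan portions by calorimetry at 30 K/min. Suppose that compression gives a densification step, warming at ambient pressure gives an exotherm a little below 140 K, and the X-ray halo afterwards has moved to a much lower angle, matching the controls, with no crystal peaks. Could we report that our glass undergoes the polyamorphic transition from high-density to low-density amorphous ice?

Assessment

The claim depends on starting with a glass, since ordinary ice also collapses to a dense amorphous form when compressed at 77 K. Micrometre droplets striking cold copper can cool fast enough to vitrify, though, and substantial crystallinity would give sharp peaks in our uncompressed controls. A trace of ice could not account for the whole halo shifting.

Could the sample crystallise in the press? At 1.9 GPa, 175 K is fairly close to crystallisation, and a densification step would not exclude that. Nor would the final halo alone, because ice VIII can itself turn into low-density amorphous ice on warming at ambient pressure. But we also record a pattern before warming, where any such crystal would be obvious. A broad halo without ice peaks at both stages closes that route. The first pattern likewise tells us whether the dense form survived decompression, since material that had already expanded would have no large shift left to make.

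We then have to ask whether the exotherm could be simple relaxation or freezing to cubic ice. Relaxation within the dense state would move the halo only modestly, whereas ours would move all the way to the position of the low-density controls. A lower angle means a longer characteristic spacing, as expected when the network opens. Crystallisation at 30 K/min normally comes above about 160 K and would leave sharp peaks. Indium cannot supply the heat either, as it has no transition near 140 K. Recording both patterns at 80 K removes thermal expansion from the comparison, and the product will not revert on cooling at ambient pressure.

Yes, with those results across three batches, we could confidently report that the pressure-densified glass transforms from high-density to low-density amorphous ice on warming at ambient pressure. The volume change, heat release and diffraction would all agree, and the work should go ahead as planned.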